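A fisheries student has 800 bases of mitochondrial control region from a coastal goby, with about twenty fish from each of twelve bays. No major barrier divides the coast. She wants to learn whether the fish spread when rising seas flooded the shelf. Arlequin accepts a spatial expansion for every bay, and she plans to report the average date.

An expansion leaves a peak in the distribution of pairwise sequence differences, at a position reflecting its age, so successive expansions can leave two.

**1. Why are twelve accepted fits insufficient?**

The model accommodates a peak at zero and only one other. Faced with two nonzero peaks, it usually settles on the larger without necessarily failing. Chance affects which is larger in each bay, so her average could fall at a time when nothing happened.

**2. How should she distinguish one event from two?**

For every polymorphic bay with at least ten sequences, she should draw the fitted curve over the observed one and note any ignored peak. She should then pool the bays, even differentiated ones, because local samples can lose peaks. Pooled peaks must also recur within bays, as structure can create them. One consistent, well-fitted peak justifies τ and its bootstrap interval.

Two recurring peaks, or two groups of τ, call for simulating both histories in SPLATCHE, which may need modifying. She can begin with 50 × 50 demes, capacity 50, migration 0.1 and growth 0.2, adjusted for gobies. After one grid fills, about 50 founders start the second expansion in an empty grid. Times come from her peaks, and sample sizes match hers. She compares her curves with the mean and 95% envelope of 1,000 replicates, and checks that single runs vary as the bays do. Significant neutrality tests are not required, since double expansions seldom produce them.

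**3. What can she report?**

Each supported peak gives years = mode × g/(2μ × 800), where g is generation time in years and μ is the per-site, per-generation rate. She should give ranges across bays and rates. The two-event interpretation has little validation, and secondary contact or old subdivision could mimic it. Mapping haplotype clusters and adding nuclear markers would help her check.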